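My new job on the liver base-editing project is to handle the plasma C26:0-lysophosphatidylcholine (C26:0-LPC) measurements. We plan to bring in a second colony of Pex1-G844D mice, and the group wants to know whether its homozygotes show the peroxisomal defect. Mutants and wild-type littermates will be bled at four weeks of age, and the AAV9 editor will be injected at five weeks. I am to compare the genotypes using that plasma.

Is there any reason to distrust the marker here? It misleads when someone uses it to decide whether a treated liver has recovered. In mutants edited as newborns, it remains as high as in untreated animals for months, even though liver histology and total liver C26:0 become almost normal.

My blood samples will be drawn a week before any editor goes in. There will be no treatment response for the assay to miss. I am simply detecting untreated disease, and the defect raises C26:0-LPC, so this is the right measurement. Taking liver for sections or extra lipids would cost animals without being needed for this question.

The ordinary procedure will do. I will keep both genotypes on one diet, handle the plasma identically, add the labeled internal standard, and run the samples in mixed order with calibrators and quality controls. Then I will compare homozygotes with their wild-type littermates. If the homozygotes are clearly elevated, I will report that the colony shows the biochemical defect.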